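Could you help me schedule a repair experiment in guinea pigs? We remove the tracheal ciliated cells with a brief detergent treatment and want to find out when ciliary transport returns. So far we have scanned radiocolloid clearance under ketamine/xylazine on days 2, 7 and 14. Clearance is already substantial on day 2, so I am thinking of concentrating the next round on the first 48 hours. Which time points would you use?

Keep your time points and change the measurement. Your day 2 clearance may come from breathing, since expiratory air can move tracer over bare epithelium at perhaps half the normal rate. Subtracting that value from later ones would mislead you, because airflow contributes less once cilia work.

1. Assign separate injured and sham animals to each day.
2. Euthanize by anesthetic overdose, confirm death, and immediately place the tracer near the bifurcation. Keep the airway intact and the body flat at 37°C.
3. Scan for 15 minutes, starting within about 30 seconds.
4. Fit the initial slope of percent cleared, and report 100 × injured slope/sham slope.

Recovery shows as the return of clearance without breathing, although the value may not track the fraction of cilia restored.

Experience is inconsistent between labs, and I am extrapolating from mice, so validate this first. Euthanized shams should approach their live rate, while freshly stripped animals should be near zero. Add a breathing group only if total clearance also interests you.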